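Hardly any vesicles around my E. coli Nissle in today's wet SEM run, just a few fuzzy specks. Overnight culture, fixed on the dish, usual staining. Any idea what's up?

My best bet is weak staining, since vesicles scatter very little in liquid and those fuzzy specks may be the few you can detect.

- If your usual stain is Nanogold alone, it can leave vesicles indistinct even when cells look crisp. Counterstain the membranes with osmium (in a hood), thiocarbohydrazide, osmium again, uranyl acetate and lead citrate (modified NCMIR staining). If the cells look faint too, use fresh gold enhancer.
- If you already counterstain, the vesicles probably washed away. Coat the window with poly-L-lysine, allow 30 minutes for attachment, fix with 2.5% glutaraldehyde and rinse gently.
- If everything is blurry, refocus on a fresh area at the window surface, where resolution is best.

The quickest independent check is negative-stain TEM of concentrated, filtered supernatant. Plenty of vesicles there points to retention or visibility. Many Nissle vesicles are only a few tens of nanometers across, so use TEM if you need to count the smallest.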